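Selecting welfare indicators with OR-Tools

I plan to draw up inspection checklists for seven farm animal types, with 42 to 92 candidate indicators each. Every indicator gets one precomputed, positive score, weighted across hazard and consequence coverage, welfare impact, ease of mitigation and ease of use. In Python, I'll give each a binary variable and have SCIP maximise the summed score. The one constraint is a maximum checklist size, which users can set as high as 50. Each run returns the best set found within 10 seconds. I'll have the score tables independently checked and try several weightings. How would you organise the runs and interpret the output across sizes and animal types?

The structure of the problem determines how to run it. Choosing 50 indicators from 92 allows an astronomical number of combinations, so one might wonder whether 10 seconds is enough to find the best. Here it easily is. Each score is fixed and positive, and each indicator uses one slot, so the optimum for a limit of k is simply the k highest scores. The linear relaxation already has an integer optimum, and SCIP should prove optimality in a fraction of a second at every size.

The same structure tells you what the output will look like. Every checklist will fill its allowance until candidates run out, so an animal type with 42 indicators returns all 42 for limits from 42 to 50. Apart from ties, each larger checklist contains the previous one plus the next-ranked indicator. The total score rises by equal or shrinking steps, and any flattening shows where additional indicators contribute little under your scoring.

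Raw totals are not directly comparable across animal types, because the candidate pools and score distributions differ. The fraction of each type's total available score captured at a given size is more useful, shown alongside its number of candidates. Changing the weights can change the ranking, and that is where the informative variation will be.

I would therefore run every size from 1 to 50 for each animal type and weighting, which is 350 quick solves per weighting, with a fixed rule for ties. Save the selected indicators, total score and solver status. For each animal type, present one ranked list, a curve of cumulative score against size, and how often each indicator is selected across weightings. Treat consistently selected indicators as the core checklist and those near the cutoff as choices for expert judgement. You can read every returned set as the true optimum for its scores and size limit.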